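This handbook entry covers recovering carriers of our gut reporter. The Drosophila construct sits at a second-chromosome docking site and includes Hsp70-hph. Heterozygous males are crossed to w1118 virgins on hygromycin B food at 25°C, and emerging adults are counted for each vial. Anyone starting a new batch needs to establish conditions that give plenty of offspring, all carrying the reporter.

Uninduced Hsp70 may supply too little hph to protect carriers, so low counts can mean dead transgenics.

1. Heat vials at 37°C for 30 minutes on days 1, 3, 5 and 7 after setup to induce resistance. Merely lowering the dose risks escapers.
2. Titrate the cross and non-carriers with and without heat, because the need varies with marker and site, and the hph evidence is narrow.
3. Choose the lowest dose that kills all non-carriers while the cross yields about half as many adults as equally heated vehicle vials. Confirm carriers by PCR.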